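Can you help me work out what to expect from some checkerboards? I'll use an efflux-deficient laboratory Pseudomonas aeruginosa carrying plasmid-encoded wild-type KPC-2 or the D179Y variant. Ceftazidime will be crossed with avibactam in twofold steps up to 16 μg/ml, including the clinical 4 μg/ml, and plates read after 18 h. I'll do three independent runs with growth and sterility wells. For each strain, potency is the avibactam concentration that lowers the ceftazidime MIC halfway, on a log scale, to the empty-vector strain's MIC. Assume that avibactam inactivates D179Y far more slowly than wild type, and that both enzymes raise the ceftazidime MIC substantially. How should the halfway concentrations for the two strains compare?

The ceftazidime MIC falls as avibactam reduces the active enzyme in the periplasm. That depends on how quickly the inhibitor enters and inactivates KPC relative to the supply of new enzyme. If D179Y reacts far more slowly, more avibactam is needed to achieve comparable suppression. Your halfway endpoint scales each strain to its own resistance window, and both windows are wide enough to measure.

Could avibactam lower the MICs by inhibiting growth itself? It would need appreciable antibacterial activity at 16 μg/ml or below, whereas its MIC against P. aeruginosa is typically many times higher. Removing efflux improves accumulation but is unlikely to close that gap. Both strains also share the same host, and the ceftazidime-free wells already show the effect of avibactam alone. This should not alter the comparison.

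Expect a clearly higher halfway concentration for D179Y than for wild-type KPC-2, with more residual ceftazidime resistance at 4 μg/ml. The ratio need not match the kinetic difference, and if D179Y never reaches halfway, report its value as greater than 16 μg/ml.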